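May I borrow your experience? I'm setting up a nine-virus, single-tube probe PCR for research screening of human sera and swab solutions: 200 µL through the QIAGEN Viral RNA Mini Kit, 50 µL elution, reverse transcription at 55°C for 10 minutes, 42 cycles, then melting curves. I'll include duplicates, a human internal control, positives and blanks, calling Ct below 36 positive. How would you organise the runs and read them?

Let's follow a sample through. The kit's standard input is 140 µL, so for 200 µL we scale lysis buffer and ethanol to 800 µL each. Could serum or swab inhibitors survive and hide a weak positive? A three-cycle delay would push Ct 34 past our cutoff, but silica washing and a dry spin usually clean these materials well, and the human control should expose substantial failure. We only need dilution or spike checks when it runs late for that specimen type.

With nine viruses, some will share dye channels, so Ct tells us something amplified, while channel and probe melting temperature identify it.

We can go ahead as planned, preparing mix away from samples and products, carrying a blank through each extraction batch, and giving every plate a no-template blank and positives covering all nine targets, loaded last. Once those pass, we call a virus positive when both duplicates have proper curves below Ct 36 and a melt peak matching its control. No viral signal with a normal human control means not detected. We repeat discordant duplicates, signals at 36 or later and ambiguous peaks, and re-extract negatives whose human control fails.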